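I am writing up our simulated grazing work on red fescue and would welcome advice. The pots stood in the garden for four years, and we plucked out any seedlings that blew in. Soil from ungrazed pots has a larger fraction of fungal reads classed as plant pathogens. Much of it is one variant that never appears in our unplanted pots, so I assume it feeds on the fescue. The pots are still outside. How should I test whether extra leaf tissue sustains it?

Four years outdoors with only seedlings removed is ample opportunity for moss to establish. Your pots may hold a second host, and its parasites would also be classed as plant pathogens. The unplanted pots do not exclude this, because a fescue canopy changes shade, dampness and the organisms living below it. I would do the following before manipulating leaf supply.

First, part the grass and estimate the cover of mosses, liverworts and weeds in each pot. Survey the unplanted ones as well.

Second, measure how much of the effect your variant explains. Take its ungrazed mean relative abundance minus its grazed mean, and divide by the corresponding gap for all pathogens. Do likewise for the other variants and genera, then test each genus with a negative binomial model, controlling the false discovery rate.

Third, check the leading sequences against reliable references and read their host descriptions, going past the database's lifestyle column. Distinguish likely fescue pathogens from generalists and from specialists on something else, such as the moss parasite Eocronartium. Spend most of your care here and on the next step.

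Fourth, run the models again with your variant left out, and with all specialists on other hosts left out. Tabulate the full and reduced effect sizes. Include diversity, which can rise merely because grazing knocks back one very common fungus.

Fifth, decide what you can claim. Should the effect disappear, you have found a response of that variant. If it belongs on moss, changed pressure on fescue has not been shown. If it is a known fescue pathogen, or other grass pathogens show the same pattern, your tissue supply experiment is worthwhile.

Sixth, collect moss and fescue separately for microscopy or sequencing, and see whether the variant follows moss cover. The case for moss rests on limited, indirect evidence, so treat it as a suspect until your own samples confirm it.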